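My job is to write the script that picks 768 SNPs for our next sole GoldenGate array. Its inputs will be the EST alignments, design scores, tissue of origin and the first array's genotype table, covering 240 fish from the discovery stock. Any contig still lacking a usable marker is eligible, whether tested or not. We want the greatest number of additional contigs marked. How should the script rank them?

"Lacking a usable marker" hides three states: never asked, asked without an answer, and answered no. Only the last is evidence against a prediction, and predictions drawn from the same data tend to fall together.

For me, the shared data are a contig's reads. If two bad reads invent one SNP, they probably invent others nearby. A dead assay more probably means an intron or variant under one oligo. With a single "tried before" penalty, I'd bury good contigs. With no penalty, I'd promote doubtful ones. Either way we'd lose markers.

The working rule is that a monomorphic result carries over strongly to the contig's other sites, and assay failure scarcely does. I can pencil in one marker per two assays for untried or failed contigs, and one per three for monomorphic ones, though those rates rest on little evidence.

So the script will first read each contig's outcome from the genotype table and drop probable paralogues, with heterozygosity above about 0.9. Untried and failed contigs will share the first tier, with failed oligo sites masked. Monomorphic contigs go in the last tier, and design score will sort only within tiers.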